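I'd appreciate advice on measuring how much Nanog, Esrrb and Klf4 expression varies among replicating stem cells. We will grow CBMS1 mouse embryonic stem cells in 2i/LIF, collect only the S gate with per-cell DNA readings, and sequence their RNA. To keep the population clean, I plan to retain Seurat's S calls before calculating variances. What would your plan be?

Define the population by its DNA readings and skip that cleanup. With S-phase CBMS1 cells scored on their own, default Seurat labels most of them G1 despite their partly replicated genomes. Its occasional S calls pick out early S, while G2/M calls pick out late S. Your variances would therefore describe a small, early subset.

Match each well to its DNA reading, apply ordinary library quality checks, and normalize. Then calculate the variation in your three genes across all remaining cells with S-phase DNA content, including those labeled G1 or G2/M.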